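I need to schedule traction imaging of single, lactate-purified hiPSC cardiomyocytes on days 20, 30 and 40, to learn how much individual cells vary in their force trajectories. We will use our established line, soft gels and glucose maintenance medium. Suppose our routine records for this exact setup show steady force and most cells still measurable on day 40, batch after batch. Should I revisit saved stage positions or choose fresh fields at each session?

Most people would keep the house medium and revisit saved positions, and that is right here. Fresh fields would describe the population at each age, but they could not tell me how any one cell changes.

Before a study this long, I do think about feeding. Lactate-purified single cells on gels can flourish early when glucose is restored, then weaken and drop out sooner than if they had stayed in lactate. The outcome depends on the lab, so anyone with only a day 20 check should compare the two media through their endpoint. Our records, though, already reach day 40 with this line on these gels, and both force and cell numbers hold. The decline I would be guarding against is absent, so I have no reason to replace a working medium.

I'll mark each dish for realignment, store coordinates on day 20 and pace every recording at 1 Hz. Each cell's force will be expressed relative to its first value, with counts reported at every visit. I'll book the microscope for saved positions and keep feeding glucose.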